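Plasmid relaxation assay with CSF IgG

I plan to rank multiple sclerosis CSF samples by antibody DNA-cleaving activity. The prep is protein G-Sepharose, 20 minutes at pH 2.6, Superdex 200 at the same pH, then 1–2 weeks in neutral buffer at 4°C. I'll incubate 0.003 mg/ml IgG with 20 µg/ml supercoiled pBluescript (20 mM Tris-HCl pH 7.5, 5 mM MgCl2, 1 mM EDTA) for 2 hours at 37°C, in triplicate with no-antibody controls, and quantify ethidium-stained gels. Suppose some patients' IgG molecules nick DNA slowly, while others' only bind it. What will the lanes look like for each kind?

Let's start by counting molecules. We have about 20 nM IgG and 10 nM of a 3 kb plasmid, so two antibodies per circle. EDTA leaves roughly 4 mM free magnesium, enough for metal-dependent cleavage. One nick relaxes a whole plasmid, so converting a tenth takes only 1 nM of cuts in two hours.

Could binding alone retard the plasmid and imitate nicking? We would need a substantial protein load or extensive bridging between circles. Even if every antibody bound, we would add only about 15% to the average plasmid's mass, and DNA binders are probably a small fraction of total IgG. Slight smearing is possible, but a discrete band at the open-circle position is unlikely. An SDS/EDTA stop would remove any shift.

Could a contaminating nuclease do the cutting? Traces would suffice, but protein G followed by acidic gel filtration dissociates complexes and separates small nucleases from IgG, so we have good protection against that.

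We should therefore see a clear difference. Slow nickers will give a weaker supercoiled band and a stronger, slower-running open-circle band, with little or no linear DNA, since that requires nearby cuts on opposite strands. Binding-only samples will look essentially like the no-antibody control, mostly supercoiled with the stock's existing trace of open circles. We can rank samples by supercoiled loss relative to that control, allowing for the weaker ethidium staining of supercoiled DNA and repeating any nearly exhausted reactions with less time or IgG.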